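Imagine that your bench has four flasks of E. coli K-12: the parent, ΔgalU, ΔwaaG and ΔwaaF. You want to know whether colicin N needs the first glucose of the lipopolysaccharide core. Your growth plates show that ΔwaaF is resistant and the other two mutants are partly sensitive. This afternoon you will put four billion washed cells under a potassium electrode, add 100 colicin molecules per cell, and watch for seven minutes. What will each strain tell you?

You might expect the two partly sensitive strains to behave alike. In fact, expect ΔwaaG to stay flat and ΔgalU to leak almost like the parent. WaaG attaches the glucose, while GalU merely supplies its precursor, and that block can be leaky. A cell has about a million lipopolysaccharide molecules. If just one percent kept their glucose, receptors would outnumber your colicin a hundredfold. That explanation is plausible, but you would need to analyse the lipopolysaccharide to confirm it.

Notice that your plates mislead in both directions. They suggest that ΔgalU is protected and that ΔwaaG should respond. So choose ΔwaaF as your safest negative, and check every strain on the electrode.

Add 0.66 picomoles once the baseline is stable. Zero each trace at addition, subtract untreated drift, and divide the initial slope by the parent's. After at least three independent runs, call a strain a non-responder only if it matches its untreated control. Judge the glucose requirement from ΔwaaG, remembering that its flat trace does not promise normal growth afterwards.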